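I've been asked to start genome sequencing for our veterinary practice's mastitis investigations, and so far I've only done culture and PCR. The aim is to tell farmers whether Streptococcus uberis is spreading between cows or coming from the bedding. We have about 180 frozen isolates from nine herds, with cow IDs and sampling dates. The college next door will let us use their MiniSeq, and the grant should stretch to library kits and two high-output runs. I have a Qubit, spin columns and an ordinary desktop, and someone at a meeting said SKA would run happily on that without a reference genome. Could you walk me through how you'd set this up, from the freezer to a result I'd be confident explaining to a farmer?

SKA2 will suit your desktop, and two runs should give roughly 30 to 40× coverage.

1. Streak on blood agar, confirm identity and subculture one colony.
2. Column-extract after lysozyme and mutanolysin treatment, then quantify by Qubit.
3. Prepare Illumina DNA Prep libraries and run 90 isolates at 2 × 150, plus a blank and two duplicates.
4. Trim with fastp and assemble with Shovill (16 GB RAM), expecting about 2 Mb. Repeat anything below 25× in run two.
5. Run ska build (-k 31) and ska distance on the assemblies. Duplicates should essentially match. If you use reads instead, choose --min-count with ska cov, since below about 30× the default error filter can hide real SNPs and falsely suggest spread.
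6. Compare distances and dates within herds.

Tell farmers that diverse strains suggest environmental infection, while cows within roughly ten SNPs suggest spread or one shared source. Implicating bedding specifically requires sampling it.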